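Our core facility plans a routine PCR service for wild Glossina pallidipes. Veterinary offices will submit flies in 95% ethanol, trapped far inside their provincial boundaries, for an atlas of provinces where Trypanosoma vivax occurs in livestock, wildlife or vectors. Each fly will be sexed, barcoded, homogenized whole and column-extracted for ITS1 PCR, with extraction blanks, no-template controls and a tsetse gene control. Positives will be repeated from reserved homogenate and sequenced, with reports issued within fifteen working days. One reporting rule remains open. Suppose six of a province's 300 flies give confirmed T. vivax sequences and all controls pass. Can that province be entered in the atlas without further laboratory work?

The main thing to consider is what a positive from a whole fly means. Homogenizing mixes the mouthparts, where T. vivax develops, with the gut, which may hold parasite DNA from a recent blood meal. Your six sequences therefore cannot distinguish established infections from flies that merely fed on an infected animal. That would matter for estimating how many flies can transmit, but your atlas accepts occurrence in livestock, wildlife or vectors. Either the fly was infected or an animal it bit was, and both qualify.

Could the parasite have been picked up in another province? G. pallidipes typically moves hundreds of metres to about a kilometre a day, with much of that movement undirected, and blood meals are digested within days. An established infection allows more time to wander, but with traps far inside the boundary it is implausible that all six flies brought the parasite from outside. An infected animal could have been imported, though it would still have been in the province when bitten, and you are not claiming endemic transmission.

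That leaves a false laboratory result. ITS1 band sizes can be misread, but sequencing settles the identity. Repeating from reserved homogenate addresses sporadic contamination during extraction or PCR, and the clean blanks and no-template controls argue against a systematic source. The repeat would not expose transfer between flies sharing a tube of ethanol, but that would only inflate the count, since the DNA would still have come from that province's catch. Barcoding guards against misassigned specimens, and an isolated slip would not explain six positives.

None of these possibilities poses an appreciable risk to a record of presence. Yes, enter the province on those results, without further laboratory work.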